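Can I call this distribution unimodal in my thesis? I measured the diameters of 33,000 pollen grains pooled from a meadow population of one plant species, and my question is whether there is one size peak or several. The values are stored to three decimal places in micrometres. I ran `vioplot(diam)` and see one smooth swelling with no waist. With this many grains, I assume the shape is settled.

You need more than that figure. At its defaults, `vioplot` may show no waist when two equally common types differ by around two and a half within-type standard deviations. Too much smoothing is the likely reason, and a sample like yours does not protect you.

The most useful addition is Hartigan's dip test, `diptest::dip.test(diam)`. If p is small, you have evidence against unimodality despite the picture. Next, redraw with `DataVisualizations::MDplot` and ggplot2's `geom_violin`, looking for substantial peaks that both show. Add a normal curve with the median as its centre and IQR/1.349 as its spread, since a flatter top in your data can suggest mixing before the test responds. Check odd features against the quantiles and range.

Finally, simulate 33,000 values from one group, and from two groups 2 to 3 SD apart, testing about 100 times per setting. This matters because the rough limits vary with software, and unequal groups usually need wider gaps.

If nothing turns up, write "no evidence of multimodality", giving the test, plotting function and detectable separation. One peak still would not prove one pollen type.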